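Dear student,

A soil microbiologist would reasonably suppose that a mutant making no antibiotic in a flask makes none on a root. Yet a strain lacking the pathway's first enzyme can still protect plants, probably by finishing an intermediate picked up nearby.

A protein chemist may place equal trust in a good harvest from bacteria built to read a stop codon as phosphoserine. Without the termination factor, however, common amino acids can be inserted there instead. Both researchers see a product or effect persist and may misjudge its source.

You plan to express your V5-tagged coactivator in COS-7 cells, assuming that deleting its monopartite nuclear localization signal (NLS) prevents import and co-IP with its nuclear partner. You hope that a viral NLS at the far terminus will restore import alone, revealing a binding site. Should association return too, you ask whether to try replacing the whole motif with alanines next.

Your construct also has a second possible source for its result. The viral signal may fill the vacancy in binding, much as a scavenged intermediate or a wrong amino acid fills one in synthesis. That remains a hypothesis, but you could give up a correct idea because the band came back. A run of alanines would destroy import and need the same questionable rescue.

Please don't read recovery as proof of a transport-only motif, even with the signals far apart. Try a finer change next. Find the four-residue core and preserve positions one, two and four for importin. At position three, make one alanine and one conservative substitution, leaving out the viral NLS. Check that each is nuclear and precipitate them alongside wild type and the deletion. Continued association would leave the question open, but its loss in a nuclear mutant would support the additional role you were looking for.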